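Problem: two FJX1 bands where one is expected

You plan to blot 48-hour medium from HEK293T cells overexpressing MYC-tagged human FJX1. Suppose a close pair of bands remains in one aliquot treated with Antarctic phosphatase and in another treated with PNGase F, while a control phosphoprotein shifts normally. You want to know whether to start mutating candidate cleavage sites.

Likely cause: Phosphorylation is still a good candidate. FJX1 expressed this way has a doublet that withstands each enzyme individually and collapses when it receives both. Your control shows only that the phosphatase works on the control protein.

Solution: Add a reaction that combines the enzymes.

1. Spin the medium clear and add protease inhibitors.
2. Prepare four portions with identical denaturation and buffers.
3. Leave one without enzyme, give one phosphatase, give one PNGase F, and give the last PNGase F and then phosphatase. Use the supplier's reaction conditions.
4. Blot them together, choosing a gel that separates the smaller products of deglycosylation.

Interpretation: Track your particular pair, because a different FJX1 doublet needs only PNGase F to merge. Expect the resistant pair to remain double with PNGase F and become single with both enzymes, which is indirect evidence of phosphorylation. Hold the order for cleavage mutants, and on seeing that collapse, direct the follow-up toward phosphorylation.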